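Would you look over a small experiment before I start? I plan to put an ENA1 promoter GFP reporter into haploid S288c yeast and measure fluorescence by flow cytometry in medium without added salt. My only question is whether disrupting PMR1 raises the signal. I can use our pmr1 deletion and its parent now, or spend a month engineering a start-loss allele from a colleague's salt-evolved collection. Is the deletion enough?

Yes, it is. The choice of allele matters when a PMR1 deletion is used to explain evolved growth on high-NaCl plates. There the deletion makes haploid S288c sensitive while evolved start-loss and missense alleles make it resistant, so the exact mutations have to be rebuilt. You are asking only about ENA1 reporter expression, which the deletion and the evolved alleles both raise. The extra month would lead to the same answer.

Put the same reporter into the deletion and its parent, at the same site if you integrate it. Grow at least three independent transformants of each in the same medium, and harvest them at a similar density in exponential phase. Include both strains without the reporter so that you can subtract their autofluorescence. Gate on single cells, hold the instrument settings constant, and check that cell size does not account for the difference.

Compare the corrected median fluorescence, counting each culture as one replicate, and report the ratio as the effect of PMR1 loss on the reporter. Go ahead with the deletion.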